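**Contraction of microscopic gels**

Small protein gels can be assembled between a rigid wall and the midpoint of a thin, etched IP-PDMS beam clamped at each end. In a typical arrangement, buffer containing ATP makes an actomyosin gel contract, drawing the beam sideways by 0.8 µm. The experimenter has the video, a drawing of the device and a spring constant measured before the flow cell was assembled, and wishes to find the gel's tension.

Filling the flow cell changes the spring. Expect a slender IP-PDMS beam to lose perhaps five-sixths of its dry stiffness, so that the earlier constant inflates tension about sixfold. Wetting is what matters, and subsequent warming or a couple of days' soaking contributes little. These figures derive from a single design and need confirming for each new one.

Turn a chip on edge under assay buffer. Using a calibrated tipless AFM cantilever of stiffness k_c, within threefold of the expected wet value, press slowly on rigid substrate and then on the beam's midpoint, along the gel's pulling direction. With S as the substrate-to-beam slope ratio and θ as the cantilever tilt, k = k_c/[(S − 1)cos²θ]. Confirm linearity to 0.8 µm and stability over the assay, then multiply k by the displacement.

The drawing offers no shortcut. Models that omit prestress can fall three to eight times below the wet stiffness, possibly because shrinkage tensions the beam. Keep the measured value even when they disagree, and apply none of their large-deflection multipliers.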